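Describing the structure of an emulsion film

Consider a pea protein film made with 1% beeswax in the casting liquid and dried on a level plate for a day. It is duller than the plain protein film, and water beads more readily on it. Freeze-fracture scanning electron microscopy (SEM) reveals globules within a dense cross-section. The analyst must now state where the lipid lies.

Globules establish only that some wax stayed inside. Because a coated fracture displays mainly texture, wax-rich layers at the faces may pass unnoticed. Classification therefore rests on stained sections.

Color the wax with Sudan III before emulsification and prepare the film in the normal way. Examine cross-sections at approximately 200× with differential interference contrast optics, using a lipid-free film to identify edge effects. Give the plate side as much attention as the air side, since upward creaming does not prevent a bottom layer. Follow with SEM of each surface at 1000–2500×, seeking porous crusts or irregularly coated particles in several fields.

A film with dye-rich bands and internal globules is partly stratified, with some dispersed wax. A dispersed film has stain across its thickness and surfaces consistent with that distribution. Dullness and water beading are only supporting signs, as roughness also affects them. Where only fracture images exist, state that no layers were resolved and that surface enrichment remains possible.

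The evidence for concealed layers is qualitative and limited. Rapid drying, fine droplets or emulsifiers may yield true dispersion, so test each formulation.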